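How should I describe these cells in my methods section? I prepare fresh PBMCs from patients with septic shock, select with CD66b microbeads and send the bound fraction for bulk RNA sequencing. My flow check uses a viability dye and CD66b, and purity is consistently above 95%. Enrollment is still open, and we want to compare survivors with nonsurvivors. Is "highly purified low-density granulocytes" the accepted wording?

Best answer: Your stain cannot support that name until you add CD14. In sepsis, the beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high CD14⁻CD15⁺ granulocytic cells. Both count toward your 95%.

For each remaining patient, stain aliquots before and after selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Draw a scatter gate that includes monocytes, then plot CD66b against CD14 on live singlets. Set positivity with fluorescence-minus-one controls, and let the visible populations determine where low ends and high begins. Treat CD15 as supporting evidence, since it can separate these cells poorly in sepsis.

You can then write "CD66b⁺ cells enriched from PBMCs, comprising X% granulocytic and Y% monocytic cells," with values for each patient. For samples already lysed, say that both may be present. How often this mixture occurs is not established, so don't borrow someone else's percentage.

To attribute a survival signature to granulocytes, sort CD66b-high CD14⁻ cells. Otherwise, a difference in monocytic content between your groups could pass for a change in neutrophil gene expression.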